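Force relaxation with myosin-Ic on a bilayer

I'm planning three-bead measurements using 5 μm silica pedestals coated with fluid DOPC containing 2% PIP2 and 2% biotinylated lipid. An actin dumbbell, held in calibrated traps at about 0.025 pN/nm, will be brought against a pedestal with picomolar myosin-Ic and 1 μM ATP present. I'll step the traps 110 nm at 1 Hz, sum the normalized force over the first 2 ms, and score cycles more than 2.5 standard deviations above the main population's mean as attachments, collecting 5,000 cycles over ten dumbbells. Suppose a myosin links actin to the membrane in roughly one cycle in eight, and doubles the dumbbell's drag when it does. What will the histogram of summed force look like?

I'll start with the timescale. Assuming beads about 1 μm across, the dumbbell should relax in roughly 0.45 ms, or 0.9 ms with doubled drag. Integrating normalized force over 2 ms gives about 0.45 and 0.8 ms, respectively. At 1 μM ATP, myosin stays on actin far longer than this window, so attachments should give the full shift.

Could noise imitate that? Thermal motion is roughly 9 nm against a 110 nm step, which gives a standard deviation near 0.1 ms in the integral. The populations should therefore sit three to four standard deviations apart. A Gaussian tail puts about 0.6% of unattached cycles over the threshold, or around 30, compared with about 625 real attachments. Differences in bead size and height could blur this, so I'd normalize each dumbbell to its own main peak.

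Next I wonder about actin rubbing or sticking on the pedestal. DOPC is fluid and resists adsorption, while PIP2 is negatively charged like actin, so ordinary buffer should allow little adhesion. Bare silica defects or high divalent cation levels could cause some, but it would have to affect several percent of cycles to rival myosin. That seems unlikely, and myosin-free pedestals would reveal it.

The biotinylated lipid is inert only if nothing bridges it to the dumbbell. If I used biotinylated actin and avidin-coated beads, stray avidin could create lipid tethers that add drag. Nothing here specifies that linkage, and such tethers would persist over many cycles without myosin, so they would be recognizable.

I expect a large, roughly Gaussian peak holding about seven-eighths of the cycles, with a smaller, slightly broader peak or shoulder at about 1.8 times its summed force. The threshold should capture roughly four-fifths of the true attachments, so I'd score around 10 to 12% of cycles, most of them real myosin links.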